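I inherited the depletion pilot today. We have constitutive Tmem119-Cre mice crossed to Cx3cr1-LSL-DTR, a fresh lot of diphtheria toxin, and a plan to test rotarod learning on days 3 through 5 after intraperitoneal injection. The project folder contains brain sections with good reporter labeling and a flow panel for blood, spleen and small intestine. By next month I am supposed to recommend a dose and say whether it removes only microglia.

Where else are both genes active? I need a body-wide expression screen before choosing tissues. Lung is already required, because adult interstitial macrophages express both strongly. For other candidates I will look for current Cre protein and high Cx3cr1 activity, since reporter labeling may only record past expression.

Simply escalating until the brain responds would take me past the lung's threshold, which is around tenfold lower. That ratio is loosely established, so I will titrate with 0, 50, about 150 and 500 ng, plus toxin-treated receptor-negative littermates.

I also need early samples, because the lung cells vanish within a day and return within about a week. I will take brain and peripheral organs on days 1, 3, 5 and 7. After gating out CD11c-high alveolar macrophages, I will count absolute numbers of low-side-scatter, CD11b-positive, F4/80-positive cells, separating CD64-positive interstitial macrophages from monocytes.

If nothing is brain-selective, the rotarod study gets a low-dose arm with verified lung loss and intact microglia throughout. A deficit there would challenge a microglia-only explanation, though that arm cannot cover other high-dose effects.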